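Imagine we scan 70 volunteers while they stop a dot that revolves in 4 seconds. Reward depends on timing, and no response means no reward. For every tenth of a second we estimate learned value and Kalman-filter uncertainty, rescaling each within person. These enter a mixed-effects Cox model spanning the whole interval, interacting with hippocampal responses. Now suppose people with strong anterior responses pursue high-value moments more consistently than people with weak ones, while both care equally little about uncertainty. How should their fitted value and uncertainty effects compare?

My first thought concerns the ends of the interval. People cannot respond instantly and will avoid missing the deadline, so those moments stay poorly sampled and uncertain, which could resemble uncertainty aversion. But a Cox model compares observations still at risk at the same elapsed time, and its baseline hazard absorbs any shared early sluggishness or late rush. To distort the comparison, those habits would have to differ substantially with anterior response, and nothing here suggests that. Refitting without roughly the first second and last half-second would check it.

I also wonder about value and uncertainty being linked, since consistent exploiters become most certain about their best moments. With both in the model, though, that correlation mainly costs precision. A spurious uncertainty effect would need appreciable misfit, such as unmodelled repetition of previous response times. Rescaling changes the units to each person's own spread, but cannot turn a zero effect into a real one.

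I would therefore expect a larger positive value coefficient in strong anterior responders, giving a value-by-anterior interaction with a hazard ratio above one. Uncertainty effects should be small and similar in both, with that interaction's hazard ratio near one.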